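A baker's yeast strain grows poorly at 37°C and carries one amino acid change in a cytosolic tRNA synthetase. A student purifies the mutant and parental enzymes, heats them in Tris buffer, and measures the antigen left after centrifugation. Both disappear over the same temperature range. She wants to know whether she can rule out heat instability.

**Can she rule it out?**

No. Cytosol is densely filled with macromolecules, which shift folding pathways and favour aggregation. Her dilute buffer lacks that pressure, so a real weakness could go unseen.

**What should she do next?**

She should heat both enzymes with and without 30% Ficoll, made by adding three volumes of a 40% (w/v) stock to one of protein. The parent needs Ficoll too, because crowding can also affect normal protein. All four groups receive equal protein concentrations and two hours at each temperature, in triplicate. After chilling, diluting to a shared low Ficoll level and spinning, she expresses soluble antigen relative to each group's 4°C sample.

**Which outcome would reveal a hidden defect?**

With D defined as the mutant's midpoint minus the parent's, D would be near zero in buffer but negative in Ficoll. The confidence interval for D(Ficoll) − D(buffer) should lie below zero. Such outcomes are sparsely documented, so she should test graded Ficoll, dextran and sucrose before concluding that crowding is the cause.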